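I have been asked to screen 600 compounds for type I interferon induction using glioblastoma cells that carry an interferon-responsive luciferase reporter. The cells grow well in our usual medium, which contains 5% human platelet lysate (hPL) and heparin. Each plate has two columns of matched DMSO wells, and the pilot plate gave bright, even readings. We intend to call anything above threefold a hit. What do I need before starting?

I need to know why those DMSO wells are bright. In glioblastoma cells, hPL can itself activate interferon signalling, and a reporter would register that too. Fold change is 1 + S/B for added signal S and baseline B, so quadrupling B would turn a fivefold hit into a twofold miss. Dropping to 2.5% hPL does not remove the signalling.

I will move cells into 10% fetal bovine serum (FBS) without heparin for two or three passages, a starting guess, and keep a parallel hPL culture. At equal density and screening time, I will compare unstimulated FBS, FBS plus heparin, and hPL cultures in three independent repeats. Alongside luminescence, I will measure phospho-STAT1, IFN-β mRNA and MxA mRNA, all relative to the FBS vehicle.

Once the FBS baseline is low and stable, and added interferon and transfected poly(I:C) both work, I will bank the cells and screen in one FBS lot. The evidence for this effect is narrow, so equally low baselines and similar responses would justify keeping hPL.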